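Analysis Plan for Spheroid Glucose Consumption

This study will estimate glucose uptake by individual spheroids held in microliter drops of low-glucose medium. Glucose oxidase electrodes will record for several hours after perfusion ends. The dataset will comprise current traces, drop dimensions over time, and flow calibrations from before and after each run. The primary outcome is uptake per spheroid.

Each trace originates from enzymatically produced hydrogen peroxide, whose buildup without perfusion can mask glucose loss. We will use direct calibration only if enzyme-free electrodes show little signal and evaporation-adjusted, tissue-free controls read correctly.

Should peroxide prove substantial, we will include it as a second species. Current above background, multiplied by fractional remaining volume, will be fitted to a·exp(−kP·t) + c·exp(−kt), with kP fixed by peroxide-only recordings. Uptake will equal (k − kE)·g0·exp(−kt), where kE is the enzyme's rate constant and g0 the initial glucose amount. Because the model lacks independent validation, endpoint glucose assays will check it.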